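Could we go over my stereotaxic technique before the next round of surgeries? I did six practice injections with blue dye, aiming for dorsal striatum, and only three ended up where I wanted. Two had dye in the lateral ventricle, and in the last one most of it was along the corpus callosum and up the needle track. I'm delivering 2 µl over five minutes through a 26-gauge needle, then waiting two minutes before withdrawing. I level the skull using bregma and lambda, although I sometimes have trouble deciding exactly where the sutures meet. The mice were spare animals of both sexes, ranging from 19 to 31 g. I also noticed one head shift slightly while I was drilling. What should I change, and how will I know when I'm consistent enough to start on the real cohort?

Fix the head movement first, since it invalidates every coordinate. Ventricular dye suggests you are too medial or posterior, while callosal dye suggests reflux or a shallow tip.

- Reseat the ear bars and nose clamp until gentle pressure on the skull produces no movement. If it ever shifts, relevel and find bregma again.
- Dry the skull and dab on dilute hydrogen peroxide to reveal the sutures. Define bregma by their best-fit intersection. Level to within 0.05 mm, both front to back and left to right.
- Switch to a 33-gauge needle or glass pipette. Inject at 0.1 to 0.2 µl per minute, wait five to ten minutes, and withdraw slowly. Check the flow before each insertion.
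- Practise on mice matching your cohort's age, sex and weight, ideally within a few grams.
- A reasonable starting point is 0.2 mm anterior to bregma, 2.0 mm lateral and 2.6 mm below dura. Check whether your protocol measures depth from skull or dura.

Use fresh cadavers to rehearse positioning, then confirm reflux under terminal anaesthesia with the full volume. Plot each tip on the atlas: a consistent offset calls for new coordinates, whereas scatter points to fixation or landmarks.

I would start the cohort after six consecutive hits over two sessions, within about 0.3 mm of target, with no ventricular dye and minimal backflow.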